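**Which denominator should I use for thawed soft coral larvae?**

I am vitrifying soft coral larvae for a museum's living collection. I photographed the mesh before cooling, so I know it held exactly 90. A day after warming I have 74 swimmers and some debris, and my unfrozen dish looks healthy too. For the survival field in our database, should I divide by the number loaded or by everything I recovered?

**Best answer:** Use the number loaded, but check your numerator first. In stony corals, vitrified larvae can apparently split into pieces that pass for ordinary small larvae. Your 74 swimmers might therefore come from far fewer than 74 animals. Being under 90 does not settle it, since some could have died while others split. Evidence is sparse even for stony corals, so test your own material.

1. Recount at 24 hours, keeping only bodies that have the control shape and travel forward. Leave out spinners and ragged pieces.
2. Photograph all of those and about 100 unfrozen siblings with a stage micrometer, each in up to 1 µl of seawater under a flat meniscus.
3. Fit ellipses and use V = (4/3)πb²c, taking b as half the length and c as half the width.
4. Compare histograms and medians. Add a cryoprotectant-only group when you can, to check for simple shrinkage.

Enter 100 × swimmers/90 with the thawed-to-control median volume ratio. If the thawed bodies are clearly smaller, mark the entry as swimmer yield, which only sets a ceiling on whole-larva survival.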